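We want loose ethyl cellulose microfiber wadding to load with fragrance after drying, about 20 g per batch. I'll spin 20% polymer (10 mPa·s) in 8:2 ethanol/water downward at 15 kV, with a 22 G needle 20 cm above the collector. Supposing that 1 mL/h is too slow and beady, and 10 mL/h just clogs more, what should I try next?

Two disappointing points would tempt you to abandon that direction altogether. Yet they only show the slope between them. When one adjustment alters both how fast material arrives and how long it has to dry, the trend can turn around farther along.

In your case, 10 mL/h sits in a trough. Changing the solvent or adding needles at that stage could cost weeks, and you would be discarding a setup already capable of the job.

Try feeding ten to fifteen times faster still. At 100–150 mL/h, this mixture can settle into a continuous jet, probably because the tip is flushed before it dries. The cone sinks back into the needle, so don't read that as a blockage. Although one would expect a wet mess, you get bead-free, porous microfibers of greater uniformity than at 1 mL/h. The mats are weak, which loose wadding can tolerate.

Use a fume hood for the considerable ethanol release, ground the collector, and verify that your pump sustains the pressure. Continue through 30 and 60 mL/h, where jetting may still be fitful, to 100 and 150. Vacuum-dry, weigh and image ten minutes' product from each. If 150 mL/h repeatedly runs steadily and gives separate fibers without beads, plan on about an hour per batch.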